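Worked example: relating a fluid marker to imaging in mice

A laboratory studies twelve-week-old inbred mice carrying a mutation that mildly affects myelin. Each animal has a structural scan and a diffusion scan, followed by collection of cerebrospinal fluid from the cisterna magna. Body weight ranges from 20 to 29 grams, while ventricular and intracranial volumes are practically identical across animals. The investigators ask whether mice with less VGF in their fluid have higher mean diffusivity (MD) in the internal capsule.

Use ordinary linear regression, fitting MD ~ VGF + sex + assay batch, and report the VGF slope with its confidence interval. Apply the routine quality checks by discarding bloody samples, rejecting scans spoiled by motion and examining a residual plot.

A further step is needed when subjects differ appreciably in the size of their ventricles, as elderly people and hydrocephalic animals do. A subject with more ventricular fluid may have both a more dilute marker and more free water counted within white matter voxels. The analyst then has to repeat the fit with ventricular volume, corrected for head size, to see how much of the slope remains.

In this colony the ventricles are practically the same from mouse to mouse. A quantity that does not vary cannot make two others vary together, so the extra term would have nothing to explain. The simple model is sufficient. A clearly negative slope may be read in the usual way, as an association between lower VGF and higher tissue diffusivity, without implying that either causes the other.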